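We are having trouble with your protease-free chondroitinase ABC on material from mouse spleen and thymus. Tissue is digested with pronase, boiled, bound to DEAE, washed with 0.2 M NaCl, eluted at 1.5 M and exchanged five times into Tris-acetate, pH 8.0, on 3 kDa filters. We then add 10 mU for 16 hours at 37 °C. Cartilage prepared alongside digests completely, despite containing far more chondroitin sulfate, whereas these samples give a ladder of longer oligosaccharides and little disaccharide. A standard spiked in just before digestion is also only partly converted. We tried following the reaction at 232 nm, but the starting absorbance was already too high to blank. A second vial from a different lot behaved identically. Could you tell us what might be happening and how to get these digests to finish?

The likeliest cause is DNA and RNA inhibiting the enzyme. Both tissues are rich in nucleic acids, which survive pronase, copurify on DEAE and stay above your filter, explaining the absorbance and poorly digested spike. A diluted aliquot should show a peak at 260 nm.

Treat with Benzonase at about 250 U/mL in your buffer plus 2 mM magnesium chloride for 2 to 4 hours at 37 °C. Heat, spin and repeat the filter exchanges until the retentate's A260 is low, then redigest with a spiked control. In future, add nuclease after boiling, before DEAE.

If inhibition persists, suspect heparan sulfate or heparin and pretreat with heparin lyases. Failing that, dilute fivefold and add 50 mU of chondroitinase in two doses.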